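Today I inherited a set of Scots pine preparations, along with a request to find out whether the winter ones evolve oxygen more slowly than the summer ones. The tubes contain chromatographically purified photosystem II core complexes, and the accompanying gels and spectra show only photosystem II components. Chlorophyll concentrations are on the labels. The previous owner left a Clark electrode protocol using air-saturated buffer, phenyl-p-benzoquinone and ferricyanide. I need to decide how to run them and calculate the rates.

Seasonal pine samples make me think about light-driven oxygen uptake. In whole thylakoids it continues despite these acceptors, grows after cold acclimation, and can turn a trace negative. With those membranes I would purge with nitrogen to zero, both before and just after adding the sample.

But that uptake appears to occur around photosystem I, probably through flavodiiron proteins. My tubes hold purified photosystem II cores. Whichever component is responsible on the photosystem I side, it has been left behind, along with the chain that supplies it with electrons. Here the electrons go from water through photosystem II to the acceptors I add, so I have no reason to purge.

I will follow the existing protocol in air, keeping temperature, light and chlorophyll loading the same throughout. After recording the dark drift, I will illuminate and fit the initial straight portion. The corrected slope in nmol/mL/min, times chamber volume in mL, times 60, divided by µg of chlorophyll, gives µmol O₂ per mg chlorophyll per hour. I can compare the seasons directly and report the results as activities of the isolated cores.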